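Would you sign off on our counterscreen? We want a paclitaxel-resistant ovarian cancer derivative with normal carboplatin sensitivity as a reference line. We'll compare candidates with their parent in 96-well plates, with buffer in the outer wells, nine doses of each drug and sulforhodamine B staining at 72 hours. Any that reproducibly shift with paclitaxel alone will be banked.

Edge evaporation is what most people would query, but your buffer-filled border takes care of that. My concern is that candidates qualify by showing nothing within an allotted time, and a sluggish response passes that test as easily as an absent one. Sulfonamide-resistant E. coli get overlooked this way, since their colonies need about a week on plates usually read after two days.

In your screen, the parent's sensitive cells are the stragglers. They probably stay arrested and stainable for days before carboplatin finishes them, narrowing the gap between parent and candidate. You could bank a line resistant to both drugs as your sensitive reference.

Please add a 120-hour exposure first. A line that looks unchanged at 72 hours can prove over ten times as resistant to carboplatin as its control at 120 hours, although how often is unknown, as the evidence covers one cell line. Reproducibility and a paclitaxel shift offer no protection. Run the two durations in parallel three times, with lower doses included and a density that lets untreated wells keep growing. Bank only candidates that match the parent at both, and record the durations tested.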